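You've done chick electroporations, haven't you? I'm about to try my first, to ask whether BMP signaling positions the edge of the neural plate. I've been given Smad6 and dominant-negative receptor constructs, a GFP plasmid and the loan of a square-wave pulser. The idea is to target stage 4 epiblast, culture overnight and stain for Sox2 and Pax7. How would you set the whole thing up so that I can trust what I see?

I haven't done any myself, but I'd use filter-paper EC cultures, with DNA between epiblast and vitelline membrane and the anode on the hypoblast side. Start with 1 to 2 µg/µL construct, 0.5 µg/µL GFP and Fast Green, giving five 50 ms pulses at 5 V across 4 mm. Practise with GFP until embryos develop normally.

Target a stripe crossing one prospective border, leaving the other side as your control. Compare each construct with GFP plus empty vector, aiming for ten good embryos each over three days. Photograph GFP after four hours to record targeting, and culture humidified at 38 °C to stage 8 or 9.

Confirm that phospho-Smad1/5/9 falls in GFP-positive cells. Truncated type II BMP receptors can also block Activin/Nodal signaling in frog ectoderm. That may not hold in chick, so check phospho-Smad2 too. If it falls, use less DNA, or rely on Smad6 if that spares it.

Measure both boundaries from the midline, blinded, and section some to check that expression is ectodermal. Agreement between constructs, ideally with BMP4 shifting the border oppositely, would convince me.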